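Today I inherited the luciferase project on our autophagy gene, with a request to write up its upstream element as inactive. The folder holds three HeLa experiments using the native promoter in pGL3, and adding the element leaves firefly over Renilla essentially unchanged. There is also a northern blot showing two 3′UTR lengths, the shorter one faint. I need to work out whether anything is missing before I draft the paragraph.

These readings arise only after a transcript is both made and cleaved at its end. The vector's SV40 site cleaves nearly everything, so an element that improves cleavage would look idle, and my faint short isoform suggests a weak site with room to improve. I'll rebuild both plasmids with about 100 bases around that proximal site in place of SV40, then transfect all four at equal molarity. If only the new pair shows a gain, I'll suspect processing. I'll also disrupt the genomic element and check isoforms, including under stimulation, since total mRNA could stay level.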